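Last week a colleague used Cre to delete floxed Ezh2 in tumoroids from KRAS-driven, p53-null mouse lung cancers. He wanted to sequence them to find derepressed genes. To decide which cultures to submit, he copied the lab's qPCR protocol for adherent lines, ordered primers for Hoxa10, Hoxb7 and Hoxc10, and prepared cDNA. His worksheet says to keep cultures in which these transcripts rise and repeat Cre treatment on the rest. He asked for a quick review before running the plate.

The acceptance rule should change, because it would probably reject successful knockouts. These cancer cells turn on Hox genes after Ezh2 loss when grown as monolayers. As tumoroids, they retain residual H3K27me3 over Hox and other master-regulator promoters, and Hox stays off, just as in tumors. More Cre would not fix that.

He should accept cultures on loss of EZH2 protein and reduced global H3K27me3. For an expression readout, Foxp2 is a better prospect, because lung-lineage genes that lose the mark are the expected responders. If Hox transcripts are undetectable in both genotypes, he should record them as unexpressed without calculating a ratio.

For sequencing, he should add sorted tumor cells and monolayers if available and analyze the genotype effect within each. His best candidates will rise in tumoroids and tumors (log fold change above 0.5, FDR below 0.05) and lose half or more of their tumoroid H3K27me3.

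This expectation has a narrow base in one mouse model, and medium may play a part. Running his primers on the same cultures grown flat would check it cheaply.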